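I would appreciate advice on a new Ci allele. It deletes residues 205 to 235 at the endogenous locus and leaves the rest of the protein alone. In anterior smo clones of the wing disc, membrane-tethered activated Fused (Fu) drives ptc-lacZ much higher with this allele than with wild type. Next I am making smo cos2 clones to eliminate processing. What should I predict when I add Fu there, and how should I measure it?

Most people would first predict an even bigger rise, since the allele is hyperactive and keeps S286/T294, S1230 and S1382. But it has lost S218. Without Cos2, expect Fu to lower its activity, perhaps by a third or more, or at best leave it unchanged. Wild-type Ci should roughly double. A deletion can both relieve inhibition and remove activating sites, and Cos2 probably compensates for the latter.

Make the allele the sole Ci source, with a dose-matched wild-type control. Measure smo and smo cos2 clones, each with and without Fu. Divide clone intensity by same-experiment wild-type border intensity, subtract the no-Fu value, and test two-sided. Your cos2 baseline may already be near maximal.

Confirm that wild type rises, stain full-length Ci for abundance, and score anterior Engrailed in case the reporter saturates. Also compare borders with and without Fu kinase activity, since a fall in clones does not predict normal signaling. The evidence for reversal is narrow and its mechanism unknown, so test point mutants before attributing it to S218.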